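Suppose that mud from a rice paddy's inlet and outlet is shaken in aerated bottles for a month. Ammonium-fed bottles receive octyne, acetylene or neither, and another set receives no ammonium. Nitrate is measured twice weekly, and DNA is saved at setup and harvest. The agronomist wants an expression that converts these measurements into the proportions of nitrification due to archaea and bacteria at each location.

A hasty answer would label all nitrate formed under octyne archaeal, thereby including whatever the bacteria still produced.

Let the uninhibited rate be T and the archaeal share a. Archaea supply aT and bacteria supply (1 − a)T. If octyne spares archaea and leaves a fraction f of bacterial activity, the treated rate without growth is aT + f(1 − a)T. Dividing by T gives

R = a + f(1 − a), so a = (R − f)/(1 − f).

Thus R = 0.5 could mean half archaeal activity, or none with f = 0.5. One ratio cannot determine both unknowns.

Growth supplies the missing information, provided bacteria multiply only by oxidizing ammonia. Rising bacterial amoA under octyne then implies that f exceeds zero. To estimate it, write for each group

r = f × vmax × B × C/(K + C) and dB/dt = Yr − kB,

with maximum per-cell rate vmax, cell density B, ammonium C, half-saturation K, yield Y and decay k. Fit nitrate and both groups' amoA counts across treatments, separately for each location. Fix f at one without inhibitor and zero under acetylene, and estimate bacterial f under octyne. The integrated uninhibited rates give the proportions.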